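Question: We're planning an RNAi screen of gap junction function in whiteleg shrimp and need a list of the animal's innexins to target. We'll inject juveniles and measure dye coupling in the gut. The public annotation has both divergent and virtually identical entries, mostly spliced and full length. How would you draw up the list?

Best answer: Start with the virtually identical entries. Several matching genes can be small windows onto a much bigger repeat, with the annotator naming the same cargo afresh at every occurrence. Your species has an endogenous nimavirus, present in multiple copies, that carries intron-containing innexin sequence. You could spend animals on a supposed shrimp subfamily that is really one viral gene, however normal its exons look.

So find out what surrounds those entries before calling them paralogs. BLASTN their loci and flanks against each other and the nimavirus sequence. If they share a long unit, map it across the assembly, choosing the cutoff from the identity distribution (above 95% suits recent insertions). Nonoverlapping matched length over unit length estimates its copy number. Agreement with the number of matching innexins is suggestive, but check each one's coordinates. List the viral copies separately, flag ambiguous fragments as unresolved, and choose host targets from the remainder after checking for alleles.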